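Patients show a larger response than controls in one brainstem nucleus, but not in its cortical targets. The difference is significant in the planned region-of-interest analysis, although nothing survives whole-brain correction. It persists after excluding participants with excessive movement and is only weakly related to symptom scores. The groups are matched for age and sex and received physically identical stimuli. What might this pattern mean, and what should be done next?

This could be a real local difference, but first exclude a measurement effect. Small nuclei rarely survive whole-brain correction, and neither weak symptom correlations nor absent cortical differences count strongly against it.

Check how the region was defined, because with so few voxels, the outline or selecting the strongest ones can shift one group more than the other. Re-extract using both blinded individual and atlas masks, then separately switch to independent voxel selection. If the difference changes much, report it as dependent on the method. Next, compare pulse, breathing and signal quality between groups, since movement exclusions leave physiological noise behind. Add physiological or cerebrospinal fluid regressors, and see whether neighbouring tissue shows the same effect, which would suggest artefact.

If it holds, altered local gain or greater arousal is plausible, as identical stimuli needn't feel identical. Test the group by region interaction before claiming specificity, then preregister a replication with intensity and unpleasantness ratings.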